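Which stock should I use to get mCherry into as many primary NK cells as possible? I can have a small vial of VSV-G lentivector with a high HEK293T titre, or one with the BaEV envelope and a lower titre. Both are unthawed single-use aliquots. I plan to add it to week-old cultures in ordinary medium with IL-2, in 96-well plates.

**Best answer:** Freeze-thaw damage needn't enter into it, since neither vial has been thawed. You are, however, ranking stocks by a number obtained in another setting. Delivery depends on the recipient's receptors and the surrounding liquid as well as on particle supply, so such rankings can reverse.

NK cells have plenty of receptors for BaEV and few for VSV-G, so the titres favour the wrong vial. Even the right one will underperform in watery medium. Raising viscosity from about 0.8 to 3 centipoise improves BaEV reporter transduction some five- to eightfold without evident toxicity, perhaps by prolonging receptor contact. It barely helps VSV-G.

Take the BaEV stock and titre it on NK cells. Add methylcellulose, calibrated at 37°C, to give 3 centipoise in the final mixture, and no more, because the benefit peaks there. Use 100,000 cells per 200 µL, skip the weaker commercial enhancers, which contribute nothing extra, and wash after 24 hours.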